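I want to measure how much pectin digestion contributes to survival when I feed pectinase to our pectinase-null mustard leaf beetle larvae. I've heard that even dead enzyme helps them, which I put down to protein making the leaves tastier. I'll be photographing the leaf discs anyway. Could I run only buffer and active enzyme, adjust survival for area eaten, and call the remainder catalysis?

On reflection, I am treating a guess as settled. Boiled pectinase and BSA do partly rescue these larvae, but extra feeding is only one possible reason. The protein might serve as food, in which case its benefit would survive my adjustment and I would count it as catalysis. Active enzyme might also change intake, so adjusting could remove some of the effect I want.

I therefore need buffer, active enzyme, boiled enzyme and BSA side by side, with equal protein masses and one wetting agent. I'll assay the boiled stock to be sure it is dead. Active minus boiled estimates catalysis under either explanation, and BSA minus buffer estimates what protein alone does.

My photographs will be useful in a pilot of BSA against buffer, with several cages each. Better survival at equal intake per live larva would favor nutrition. Any survival gain means planning for a narrower gap, and half the gap costs about four times the larvae.

I'll set up that pilot first and use it to size all four groups.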